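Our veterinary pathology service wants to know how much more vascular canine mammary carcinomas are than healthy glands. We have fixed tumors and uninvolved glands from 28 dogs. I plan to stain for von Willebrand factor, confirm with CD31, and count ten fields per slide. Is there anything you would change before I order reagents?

Add a CD36 antibody validated for dogs. In human breast, most normal lobular capillaries can show CD36 while both of your markers are undetectable, whereas carcinoma vessels generally show CD31 and little CD36. Your two stains could agree and still undercount the healthy glands. The human findings vary among laboratories and may not transfer to dogs, so begin with a pilot.

Co-stain a few pairs for CD36 and CD31, titrating CD31 on lobular capillaries and setting thresholds with no-primary controls. Check CD36-only structures for red cells in single file, a laminin sheath and connections to CD31-positive vessels. Exclude fat cells, and check whether canine macrophages stain.

If those structures prove vascular, use both markers on every specimen. Select fields anatomically, keeping intralobular, interlobular and tumor stroma separate. Count each vessel bearing either marker once, together with its pericytes, and divide by area.

Finally, report the CD36-only share in each group. If it is higher in healthy glands, CD31 alone would have exaggerated the increase in tumors.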